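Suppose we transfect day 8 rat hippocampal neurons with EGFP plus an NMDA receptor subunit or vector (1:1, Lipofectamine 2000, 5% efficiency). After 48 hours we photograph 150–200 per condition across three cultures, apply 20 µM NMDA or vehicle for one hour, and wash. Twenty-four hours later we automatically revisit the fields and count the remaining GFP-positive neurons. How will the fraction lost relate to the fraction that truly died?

Let's follow one green neuron between the two photographs. If it dies, its membrane fails and soluble GFP escapes, or it fragments and stops looking like a neuron. If it lives, it should be in about the same place, and at 5% transfection we can readily identify it again.

Could it be alive but dark? NMDA does acidify the cytoplasm, and EGFP, with a pKa near 6, can dim during the exposure. But we take the second picture a full day after washout. To disappear, a survivor would have to stay acidic enough to lose most of its signal at that point, whereas neurons that recover restore their pH within minutes to hours. The quenching is reversible, and GFP synthesis continues, so this should contribute very little.

Could it be dead but still counted? Some dying neurons remain green while shrunken or beaded, but 24 hours is long enough for most of those killed by this exposure to lose their GFP or their shape. If we require an intact soma with processes, we should miss only a small tail of late deaths.

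We might also lose neurons through washing or lingering Lipofectamine toxicity. Healthy neurons at this age are well anchored and barely migrate, so most of that loss is real death unrelated to NMDA, and the vehicle wells for each construct measure it. Those wells also show any continuing toxicity from the subunit itself.

So we should expect the fraction lost to match the fraction that truly died closely, roughly one to one, among the transfected neurons present in the first photograph. To get the death attributable to NMDA, we take one minus the ratio of NMDA survival to vehicle survival for the same construct. For example, 45% survival against 90% with vehicle means that NMDA killed half.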